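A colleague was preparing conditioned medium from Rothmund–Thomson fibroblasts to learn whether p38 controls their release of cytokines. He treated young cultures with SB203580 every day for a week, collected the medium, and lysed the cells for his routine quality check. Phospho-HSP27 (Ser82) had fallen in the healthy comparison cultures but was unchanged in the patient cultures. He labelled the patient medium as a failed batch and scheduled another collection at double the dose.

He should keep the medium and the original dose until he has blotted those lysates for total MK2, which p38 acts on directly. These patients' fibroblasts can retain phospho-HSP27 despite successful inhibition, whatever healthy cells do. Support for this is limited, so his own lysates should decide. He should run vehicle beside drug and resolve 45–50 kDa clearly. If the vehicle shows a doublet and treatment leaves only its lower band, activated MK2 is gone and the batch passes. A surviving upper band calls for checking drug and dosing, while a missing vehicle doublet leaves the question open.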